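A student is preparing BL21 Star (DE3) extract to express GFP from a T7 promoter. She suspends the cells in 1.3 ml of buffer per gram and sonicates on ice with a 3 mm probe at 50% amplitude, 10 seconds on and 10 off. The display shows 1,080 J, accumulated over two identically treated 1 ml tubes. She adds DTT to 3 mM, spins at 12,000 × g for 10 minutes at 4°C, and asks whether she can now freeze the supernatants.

**Question 1. When would immediate freezing sacrifice yield with this strain?**

It would do so after excessive sonication, around 1,070 J/ml with these settings. Such extract loses activity, and run-off, an hour at 37°C followed by another spin, helps restore it. Knowing the strain and promoter is therefore not enough. She also needs the energy delivered per milliliter.

**Question 2. What dose did her cells receive?**

The displayed total covers two tubes, so the dose is 1,080 J divided by 2 ml, or 540 J/ml. That is the optimum for her probe, portion size, and cell density. Neither tube received the excess energy that would call for a rescue.

**Question 3. What should she do with the supernatants?**

She should aliquot and flash-freeze them now, as planned. Optimally sonicated BL21 Star extract performs well in T7 reactions without run-off, and this is usually the best way to prepare it. An extra incubation would take an hour with no expected benefit. She can record 540 J/ml in her notebook and go on to her GFP reactions.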